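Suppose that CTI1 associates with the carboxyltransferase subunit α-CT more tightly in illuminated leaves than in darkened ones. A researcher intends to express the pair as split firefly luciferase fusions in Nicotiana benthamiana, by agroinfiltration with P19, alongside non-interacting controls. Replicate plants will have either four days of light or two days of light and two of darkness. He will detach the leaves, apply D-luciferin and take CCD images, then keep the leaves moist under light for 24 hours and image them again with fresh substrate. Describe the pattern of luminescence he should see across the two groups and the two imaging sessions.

Let's start with what makes a leaf glow. We need both fusions present, the luciferase halves brought together, and a supply of luciferin, ATP and oxygen. Complementation is reversible, so tighter association in the light should give more photons from the same amount of protein.

Would the amount be the same? Both groups get two days of light for DNA transfer and early expression, and P19 limits silencing in both. However, days three and four are productive ones, and prolonged darkness drains carbohydrate and slows translation. Away from saturation, signal depends roughly on the product of the two concentrations, so a 30% fall in each would halve it. That is quite plausible, and lower ATP could add to it. A day of light could reverse both effects. They therefore push in the same direction as the proposed binding change, leaving the predicted order intact while possibly exaggerating the gap. Non-interacting controls cannot correct for this.

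We might also worry about chlorophyll afterglow in the illuminated leaves. It fades within minutes, so the same short dark wait before each exposure deals with it, and the controls will reveal any remainder.

At the first session, we should see strong luminescence in the continuously lit leaves and clearly weaker luminescence in the darkened ones. After 24 hours of light, the previously darkened leaves should brighten towards the lit group, which should stay bright, though detachment and expression age may shift its absolute level. The controls should stay near background throughout. This is the pattern that light-enhanced association predicts, but recovering expression could also produce it. To assign it to binding, he should immunoblot both fusions in parallel leaves at each session and include a plastid-targeted intact luciferase under the same treatments.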